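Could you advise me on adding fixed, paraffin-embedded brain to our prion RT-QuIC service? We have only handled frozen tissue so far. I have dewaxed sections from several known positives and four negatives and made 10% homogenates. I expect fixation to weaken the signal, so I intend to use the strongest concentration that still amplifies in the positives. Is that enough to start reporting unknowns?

Let the negatives guide your choice as well. Dewaxed brain usually escapes the inhibition you know from frozen tissue, yet at 10⁻² to 10⁻³ some laboratories see negatives react. Four controls could easily miss that.

1. Gather dozens of matched negatives and include weak positives. Trim every block with a new blade and take its sample with another. Replace existing homogenates if they were cut otherwise.
2. Titrate both groups across 10⁻² to 10⁻⁸ tissue.
3. Recut and retest reactive negatives, again with two new blades. Rerunning alone cannot exclude microtome carry-over, which can recur.
4. Adopt the one dilution giving the clearest separation. Begin with 10⁻⁴, meaning 1:1,000 of your homogenate.
5. Average the peak fluorescence of four wells. Report positive if this exceeds the negative samples' mean plus five standard deviations and two or more wells rise. If just one rises, add four, assess all eight, and recut doubtful samples.

Verify the settings on other known blocks before reporting. Dilution can lose weak cases, so refer reactions confined to 10⁻² or 10⁻³ for immunohistochemistry.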